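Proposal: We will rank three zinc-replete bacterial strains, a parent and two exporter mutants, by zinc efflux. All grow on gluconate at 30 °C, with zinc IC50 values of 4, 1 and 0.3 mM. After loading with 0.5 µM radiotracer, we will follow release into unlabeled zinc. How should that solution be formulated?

Review: The unspecified ingredient will act on living cells throughout the measurement, and such additions can reset the activity they are meant to report. Strongly expressed calcium indicators, for instance, can make mouse neurons overexcitable enough to cause seizures.

Here the active addition is the chase, and the known error runs downward. Near a strain's IC50, label loss can slow, probably because excess zinc inhibits cells or dilutes internal tracer. A generous common chase could therefore partly rank the strains by tolerance.

Choose it as you would a dose. Start all three at 30 µM, a tenth of the lowest IC50 and sixtyfold above tracer, then test 100 and 300 µM. Measure total zinc by ICP-MS before and after each chase, and reject any concentration at which zinc soars while release slows.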